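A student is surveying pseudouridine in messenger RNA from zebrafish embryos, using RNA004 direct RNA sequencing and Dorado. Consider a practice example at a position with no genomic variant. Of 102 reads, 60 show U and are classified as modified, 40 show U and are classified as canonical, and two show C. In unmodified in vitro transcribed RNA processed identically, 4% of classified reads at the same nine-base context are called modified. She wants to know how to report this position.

The reads come from RNA004, and that fact governs all three answers.

Question 1. Does seeing only two C reads argue against pseudouridine?

It does not. Frequent U-to-C errors were the signature on RNA002, but RNA004 basecalling largely removes them. Demanding even 10% mismatch can eliminate fully modified sites.

Question 2. What value should she report?

She should use adjusted occupancy, which equals modified reads divided by valid reads, minus the unmodified control's false-positive rate for the centred 9-mer. Valid reads match the reference and have a modified or canonical classification. The two Cs are excluded, because a C can arise from causes such as mismapping. This gives 60/100 − 0.04 = 56%. The position meets both the 20-read minimum and the 20% cutoff.

Question 3. Is this a high-confidence site?

It is only a passing candidate until independent evidence, such as chemical mapping of matching embryos, supports it. Another sequencing replicate would not suffice. Performance is inconsistent across laboratories and unestablished for partly modified sites, so she should check this context using synthetic RNAs with and without pseudouridine.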